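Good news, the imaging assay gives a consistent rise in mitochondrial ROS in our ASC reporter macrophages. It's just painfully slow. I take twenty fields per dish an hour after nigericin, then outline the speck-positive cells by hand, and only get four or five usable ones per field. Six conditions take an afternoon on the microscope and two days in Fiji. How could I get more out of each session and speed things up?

Automate the outlining, and try imaging earlier. By an hour after nigericin, many speck-positive cells have usually lysed or detached, so your four or five may be unrepresentative survivors.

1. Film one dish every five minutes with a far-red dead-cell dye such as DRAQ7. Choose the time with the most intact speck-positive cells, often 20 to 40 minutes, and confirm that the ROS rise holds.

2. Segment cells with Cellpose or CellProfiler, using Hoechst plus brightfield or a whole-cell stain. Detect specks by size and brightness, exclude dead cells and measure ROS outside the nucleus. Validate against your hand outlines, then batch process.

3. Use a 20x high-aperture objective at about 70% confluence. It covers nine times the area of a 60x and is usually adequate for specks and per-cell intensity.

4. Put all six conditions in a glass-bottom multiwell plate with saved positions and autofocus, staggering nigericin additions to match the imaging order.

If cells still burst too quickly, 5 mM glycine delays rupture, although gasdermin pores still form and admit dye. VX-765 at 20 to 50 µM preserves cells while allowing specks, but check it against your current protocol because it may remove any caspase-1-dependent ROS.

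Keep the speck-negative measurements too, since they give you a free comparison within each well.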